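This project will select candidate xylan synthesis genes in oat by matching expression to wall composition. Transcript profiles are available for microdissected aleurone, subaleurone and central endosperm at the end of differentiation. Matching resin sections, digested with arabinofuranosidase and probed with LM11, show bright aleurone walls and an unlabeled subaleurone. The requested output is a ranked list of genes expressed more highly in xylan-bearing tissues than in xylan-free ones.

**Tissue classification.** No tissue will be designated xylan-free from the existing images. Oat subaleurone walls can stay dark after arabinose removal yet bind LM11 strongly after alkali, probably through deacetylation. Using them as the negative group could penalize the very genes being sought.

**Relabeling.** Serial sections will receive 2 M urea for 30 minutes, PBS washes, and then buffer, arabinofuranosidase or NaOH. Starting from 0.1 M for 30–60 minutes at room temperature, we will adopt the mildest NaOH exposure giving plateau signal on intact sections. Neutral washing and blocking (1% BSA, 30 minutes) will precede LM11 (one hour at room temperature, then overnight at 4 °C) and secondary detection.

**Acceptance criteria.** Imaging settings will be identical across treatments. Xylanase and competition with wheat arabinoxylan must each abolish the unmasked signal.

**Gene ranking.** Tissues will be scored as detected or undetected after NaOH. Intensity will not serve as a measure of content. If all three tissues label, the proposed contrast will be dropped, and candidates will be ranked by coexpression with known xylan synthesis genes.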